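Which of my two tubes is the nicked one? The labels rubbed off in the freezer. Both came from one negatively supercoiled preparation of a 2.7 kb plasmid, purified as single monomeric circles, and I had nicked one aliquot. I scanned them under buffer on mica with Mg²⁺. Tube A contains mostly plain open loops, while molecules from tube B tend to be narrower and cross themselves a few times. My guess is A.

Yes, label A as nicked. Openness can mislead with small right-handed catenanes on this surface, where most plectonemes vanish and interlinking drives a positive fold that nicked rings adopt more readily. Your molecules are single circles, so there is no partner ring to induce that fold.

The ordinary reading therefore holds: the more open population is nicked, and the population with more self-crossings is supercoiled. Seeing only a few crossings in B is normal with magnesium. Compare average crossings per molecule across several fields, since individual shapes overlap, and relabel the tubes.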